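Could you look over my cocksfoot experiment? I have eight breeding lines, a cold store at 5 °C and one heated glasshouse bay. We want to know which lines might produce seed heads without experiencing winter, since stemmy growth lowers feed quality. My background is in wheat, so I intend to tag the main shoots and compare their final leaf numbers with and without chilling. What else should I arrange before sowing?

Make seed heads your main measurement. In timothy, another forage grass, a strong response to cold often leaves the leaf count almost untouched. The evidence comes from small greenhouse trials, and I can't promise cocksfoot behaves alike, so trust your counts only if they track heading.

Arrange short-day cold treatments of 0, 2, 10, 12 and 15 weeks, all ending on one date, with familiar northern and southern cultivars alongside. Set the bay to 15–20 °C and 16 h of light. Follow each plant for roughly 100 days, noting when or whether it heads.

Then sort main and side tillers separately into leafy vegetative shoots, elongating stems with vegetative tips, and generative shoots. Split open any you doubt. Stems can develop without flowers, which also matters for your feed quality question.

A line that heads only after cold requires it. One that heads sooner or more fully is facultative, and one that heads equally well regardless is unresponsive. Attach the daylength to each conclusion, because northern timothy needing cold at 16 h can flower unchilled at 20 h. Test 20 h too if you supply northern farms, and repeat before discarding lines.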